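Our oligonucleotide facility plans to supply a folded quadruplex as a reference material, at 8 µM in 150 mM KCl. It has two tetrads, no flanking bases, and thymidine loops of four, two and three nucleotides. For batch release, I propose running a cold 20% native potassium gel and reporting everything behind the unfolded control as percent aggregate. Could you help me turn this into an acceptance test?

First remove the rule that equates trailing material with aggregate. This DNA runs slightly behind unfolded strands, alongside multimers, even when the dilute solution is mostly monomeric, so you would reject good batches.

Qualify the material by imino NMR instead. Monomers show several peaks above 12.0 ppm and lose all imino signals immediately in D2O, while multimers keep several overnight. Expect some multimer at 400 µM without failing the dilute product. For release, melt each batch as supplied, at 295 nm and 0.2°C per minute, and require overlapping heating and cooling curves.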